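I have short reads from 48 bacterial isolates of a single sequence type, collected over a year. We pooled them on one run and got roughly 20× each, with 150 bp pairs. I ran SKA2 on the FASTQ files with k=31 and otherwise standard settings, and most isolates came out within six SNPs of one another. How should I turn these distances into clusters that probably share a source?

Rebuild before you cluster, because those distances are probably too small. SKA2 discards k-mers seen fewer than five times. That removes sequencing errors, but at 20× it also removes many real k-mers, and a SNP is counted only if its site survives in both isolates. An alignment requiring sites in most isolates can lose over half of the true SNPs.

1. Run `ska cov` with k=31 on several read sets, including the shallowest.
2. Find the trough between the error peak and the genomic peak in each histogram. At low depth it is a more sensitive choice than the suggested cutoff. Expect about 3.
3. Repeat `ska build` from the FASTQ files with that `--min-count`.
4. Compare the `ska nk` totals with genome size. Too few split k-mers suggest dropout, and too many suggest errors or contamination.
5. Rerun `ska distance`, examine each pair's missing sites, and compare clusters across thresholds. If they remain unstable, sequence deeper or check by mapping.

Report the depth and cutoff, and allow for about a tenth of SNPs still being missed, plus an occasional false one.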